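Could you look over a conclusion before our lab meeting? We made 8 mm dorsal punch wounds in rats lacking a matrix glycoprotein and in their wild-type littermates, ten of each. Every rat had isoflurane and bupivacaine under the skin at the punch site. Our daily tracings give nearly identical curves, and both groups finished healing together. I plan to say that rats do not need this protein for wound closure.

Hold that claim. Bupivacaine at the site can slow early closure for days and remove the wild type's lead without changing the finishing day, so treating everyone alike does not cancel it. The evidence comes from mice and is mixed, so check it in your rats. Randomise both genotypes concurrently to bupivacaine or saline, with the same vet-approved alternative analgesia throughout. Compare area under the fraction-open curve for days 0–5. Slower wild types and a smaller genotype gap with the drug indicate masking. For now, say that no difference was detected under bupivacaine, which may hide one.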